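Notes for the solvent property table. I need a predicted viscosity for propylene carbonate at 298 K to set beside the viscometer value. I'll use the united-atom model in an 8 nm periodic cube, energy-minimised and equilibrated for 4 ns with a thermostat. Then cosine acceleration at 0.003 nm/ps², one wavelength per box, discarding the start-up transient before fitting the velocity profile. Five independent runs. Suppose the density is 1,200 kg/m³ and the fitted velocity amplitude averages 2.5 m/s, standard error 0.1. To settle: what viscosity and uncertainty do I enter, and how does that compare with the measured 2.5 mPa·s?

For cosine forcing, η = ρA/(Vk²). Here A = 3 × 10¹² m/s² and k = 2π/(8 nm) = 7.85 × 10⁸ m⁻¹, giving 2.33 mPa·s. The 4% standard error in amplitude carries over as 0.09 mPa·s.

The flow could align molecules and thin the liquid. A molecule in the steepest part of the profile experiences a shear rate of Vk, about 2 × 10⁹ s⁻¹, so unit strain takes 500 ps. Propylene carbonate reorients in roughly 20–50 ps, losing its alignment long before much deformation accumulates. Shear rate times relaxation time is therefore roughly 0.04–0.1, whereas substantial thinning needs a value approaching one. Any bias should be within the statistical error.

The molecule also experiences viscous heating, at roughly 2 K per nanosecond if none were removed. A thermostat left on during forcing easily absorbs this, so the liquid remains near its equilibrium state at 298 K.

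The entry should be 2.33 ± 0.09 mPa·s (standard error, five runs). This is about 7% below the measured 2.5 mPa·s, but the 95% interval of about ±0.26 mPa·s includes that value, so the two agree within sampling uncertainty.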